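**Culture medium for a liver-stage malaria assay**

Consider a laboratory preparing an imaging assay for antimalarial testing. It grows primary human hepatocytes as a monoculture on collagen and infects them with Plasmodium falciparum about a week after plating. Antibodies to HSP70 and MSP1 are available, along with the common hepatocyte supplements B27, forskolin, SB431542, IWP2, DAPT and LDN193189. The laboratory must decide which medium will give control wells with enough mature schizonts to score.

Select each additive by what it does to the parasite when used alone, and treat every mixture as a new condition requiring its own test. Using all five small molecules seems sensible because they preserve hepatocyte differentiation and three of them individually benefit schizonts. Together, however, they offer no gain over B27 medium and probably reduce both number and size. The cocktail may create an unsuitable cell state, or its components may oppose one another, but the cause is unknown.

1. Prepare serum-free Williams' E with B27 as the base. It postpones by about a week the loss of permissiveness that occurs two to five days after plating in serum. Omitting serum alone achieves little.
2. Assign single additives by endpoint. Use 0.5 µM IWP2 for size, DNA content and MSP1, 10 µM SB431542 for counts and MSP1, or 5 µM DAPT for counts and size. Forskolin and LDN193189 bring no clear advantage.
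3. Begin one day after plating and replace the medium daily. Reapply it after the three-hour inoculation, since IWP2's effect is lost if infected cells go into conventional serum medium.
4. Run any combination beside the base and its best single ingredient, holding donor and sporozoite batch constant. Reject it unless it is better than both.
5. Image five and seven days after infection, as sizes have not diverged by day three. Evaluate counts, HSP70-defined area, DAPI and MSP1 separately, and count host nuclei to rule out cell loss. Measure roughly 100 schizonts per well and compare medians across at least three independent experiments.
6. Test Wnt dependence with 3 µM CHIR99021. This activator should reduce day-five size while leaving counts unchanged.

The IWP2 effect is the best supported. Evidence on the cocktail and the other additives is limited and mostly from day five, so use step 4 to measure the differences locally. Smaller combinations remain untested, and the compounds might act directly on the parasite. The guidance may not apply to freshly plated cells, co-cultures, cell lines or other Plasmodium species.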